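"Alkali unpairs DNA, so this extract cannot be sequenced" sounds like a safe deduction when library preparation needs paired strands. It is wrong for certain alkaline extracts of tuberculosis cultures, which work after purification. The mechanism is unknown, but the general point is that a damaging step can leave enough to detect.

**Practice problem**

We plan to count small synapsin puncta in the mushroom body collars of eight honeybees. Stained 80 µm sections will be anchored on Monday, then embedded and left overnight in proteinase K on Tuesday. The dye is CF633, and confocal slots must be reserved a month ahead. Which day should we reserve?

The tempting answer, Wednesday, also assumes that nothing useful outlasts a harsh step.

| Role | Sequencing | Expansion |
|---|---|---|
| Treatment | Alkali | Proteinase K |
| Presumed lost | Paired DNA | Antibody binding sites |
| Left to use | Surviving or re-formed DNA | Possibly epitopes or primary fragments |

Unlike the DNA, the gel needs relabelling to reveal what remains. Wednesday's images could be dim and the counts too low.

Reserve the following Monday or later, because a second staining round after digestion can substantially improve the signal. On Wednesday, wash out the protease with PBS and start anti-synapsin at 1:50. On Friday, wash and start secondary at 1:250. Keep both incubations at 4 °C. Wash on Sunday, then expand all eight gels in water before imaging.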